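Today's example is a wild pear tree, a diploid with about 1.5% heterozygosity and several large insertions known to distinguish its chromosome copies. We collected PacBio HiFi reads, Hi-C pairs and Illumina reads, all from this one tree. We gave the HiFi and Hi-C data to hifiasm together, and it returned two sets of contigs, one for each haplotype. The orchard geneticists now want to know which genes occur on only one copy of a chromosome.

Before we compare two haplotypes, we should ask whether anything in their construction could have thrown away the differences. That can happen when primary contigs and haplotigs are phased afterwards with FALCON-Phase. Its default placement keeps only the aligned span of each haplotig, so an end made of haplotype-specific sequence can vanish when the contigs are cut into blocks. There, you would edit placement to keep every placed haplotig from zero to its full length.

Now look at how our pear was assembled. Hifiasm used the Hi-C pairs to phase directly in the assembly graph. Nothing was cut to fit an alignment against a primary contig, so the cause of that loss is absent, however large the insertions are. We have no script to edit, and we can proceed in the ordinary way.

First, convert both haplotype outputs to FASTA and record their lengths and contiguity.

Second, count k-mers in the Illumina reads and run Merqury on the two haplotypes together. Look for read k-mers that are missing from the assembly and occur at half the homozygous depth. A substantial peak there would mean that heterozygous sequence is missing. This is routine quality control for any diploid assembly.

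Third, inspect duplicated k-mers and BUSCO genes within each haplotype, because two alleles placed in the same set can imitate a gain in one and a loss in the other.

Fourth, scaffold and annotate both sets, align them to each other, and list the genes lying in sequence that has no counterpart.

Finally, test each candidate against the reads. A gene carried on one copy should have about half the usual depth, and long reads should span the breakpoints of both the allele that has it and the allele that lacks it. A contig that simply stops nearby proves nothing. The candidates that pass go to the orchard geneticists.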